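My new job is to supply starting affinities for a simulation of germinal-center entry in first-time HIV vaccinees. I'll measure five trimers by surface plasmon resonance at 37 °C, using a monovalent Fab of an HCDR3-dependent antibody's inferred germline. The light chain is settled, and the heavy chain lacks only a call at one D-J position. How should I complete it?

Whose affinity am I really supplying? One molecule will set a parameter for an entire cohort. If the real things are each drawn from a lottery, working backward from a winning ticket tells me little about the ordinary draw.

Junction formation is my lottery, and the mature antibody is the winner. Its residue might make the affinities look too good, and the simulation would then recruit cells that would really stay idle. Copying the D gene isn't necessarily right either, because that end of the segment may usually be trimmed away and replaced.

So I want the junction that vaccinees most often have, whatever the original donor started with. I'll query deep repertoires from several unexposed people for this D-J stretch, holding the spacing and the HCDR3 end fixed while a wildcard occupies the missing position. I'll start at the antibody's own loop length and widen the range if matches are scarce. All twenty amino acids are eligible, and each clonotype gets one vote per donor. The most frequent goes into the Fab, and if the vote is thin or close, I'll tell the modelers that the choice is uncertain.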